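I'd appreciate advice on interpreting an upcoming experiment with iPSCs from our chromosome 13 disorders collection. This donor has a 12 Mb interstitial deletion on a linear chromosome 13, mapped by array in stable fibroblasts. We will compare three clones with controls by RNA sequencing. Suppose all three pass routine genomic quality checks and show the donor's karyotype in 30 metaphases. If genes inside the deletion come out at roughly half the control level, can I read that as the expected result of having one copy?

Most people would lay the donor's breakpoints over the expression data and call the genes between them single-copy. For these clones, that is the right approach.

It becomes unreliable when iPSCs carry a ring chromosome. New losses and gains can then appear along that chromosome even with stable donor fibroblasts and a ring in nearly every metaphase, probably because exchanges between sister chromatids produce rings that break. Such lines each need a copy-number array on DNA from the harvest under study. Your donor's deletion lies on a linear chromosome, so there is no ring to raise that concern.

Work through the analysis as follows.

1. Put the donor's coordinates and your gene annotation on the same genome build, so that the interval contains the right genes.

2. Assign one copy to genes wholly inside the deletion and two to the remaining chromosome 13 genes. Consider any gene crossing a breakpoint separately, since it may produce a partial transcript.

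3. Keep your usual identity and genomic checks current. Any iPSC line can acquire culture changes such as trisomy 12 or 17.

4. Normalize counts across the whole genome and set aside genes expressed too weakly to compare.

5. Estimate each gene's expression relative to controls, with its uncertainty. Half the control level corresponds to a log2 fold change of −1. Individual genes may depart from this because expression need not follow copy number exactly.

6. Plot the three clones separately to see that the reduction is shared, remembering that they represent a single donor.

If expression falls to about half across the interval in all three, report it as the expected dosage effect of the deletion, using the donor's breakpoints.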